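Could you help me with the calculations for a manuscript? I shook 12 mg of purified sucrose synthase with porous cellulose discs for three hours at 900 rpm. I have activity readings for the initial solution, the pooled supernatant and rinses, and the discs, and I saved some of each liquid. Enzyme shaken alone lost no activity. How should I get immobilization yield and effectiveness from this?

Run a protein assay on your saved liquids first. Shaking with discs can inactivate unbound enzyme, which your control cannot detect. Counting that loss as binding could roughly double your yield and halve your effectiveness, although the size varies by system.

Blank against buffer shaken with discs and confirm that nothing precipitated. If P milligrams remain in the whole pool, report yield as (12 − P)/12 and effectiveness as disc activity/[(12 − P) × starting U/mg]. Finally, compare the pool's U/mg with the starting value. A drop exceeding replicate scatter signals inactivation in solution.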